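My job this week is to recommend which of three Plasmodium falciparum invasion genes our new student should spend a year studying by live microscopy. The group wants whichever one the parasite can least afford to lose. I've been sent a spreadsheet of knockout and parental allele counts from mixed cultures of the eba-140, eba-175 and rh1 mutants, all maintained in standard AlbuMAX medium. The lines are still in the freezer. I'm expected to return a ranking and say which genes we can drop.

Allele counts from a competition measure fitness in the medium that fed the culture. For an invasion knockout, a marginal cost in AlbuMAX can approach ten times that size in human serum. The gene at the bottom of this spreadsheet might therefore come first in serum, and no reanalysis of these counts could reveal it. I'll call the ranking provisional and ask for parallel competitions before we drop anything.

I need a single RPMI 1640 base with HEPES, glutamine and hypoxanthine, finished with either 0.5% AlbuMAX II or 10% compatible, non-immune human serum. If there is room, I'll include a half-and-half arm. Supplement lots must stay unchanged, with red cells and handling shared across arms, so the old counts can't stand in for the AlbuMAX arm.

Once recovered from thawing, every line gets two cycles on its own in each medium. Then I'll pair each knockout 1:1 with its parent as synchronized rings, in replicate 5 mL wells at 5% hematocrit and 1% parasitemia. They need daily feeding and regular cutting back to 1%. I'll take pellets on day zero and at each of eight cycles, in case a mutant disappears early.

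After checking the counting assay on known DNA ratios, I'll keep the knockout fractions p that it can quantify and fit ln[p/(1−p)] against 48-hour cycles, well by well. Reversing the slope's sign gives the cost. My table will show each gene's cost in each medium, with a test of the cycle-by-medium interaction. A half-and-half value lying between the others would point to the supplement.

Before committing someone's year, I want a repeat with new serum and another blood donor, including independent clones in both media. Little is known about how widely ligands behave this way, and some costs may be greater in AlbuMAX. Where the media agree, the student can use AlbuMAX. Even the final ranking will describe only growth in culture.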